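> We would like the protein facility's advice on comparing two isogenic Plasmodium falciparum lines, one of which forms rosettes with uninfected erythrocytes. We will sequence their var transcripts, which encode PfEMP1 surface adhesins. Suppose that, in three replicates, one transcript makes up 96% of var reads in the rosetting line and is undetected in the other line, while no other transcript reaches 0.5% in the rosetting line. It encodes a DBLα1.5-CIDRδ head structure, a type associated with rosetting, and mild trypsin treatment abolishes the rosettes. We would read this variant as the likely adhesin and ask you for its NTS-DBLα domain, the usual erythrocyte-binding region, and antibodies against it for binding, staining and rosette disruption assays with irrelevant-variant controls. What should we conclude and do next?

Let's start with whether the transcript could be misleading you. A minor variant might make the rosettes while the dominant one rides along, but nothing else reaches 0.5% in three replicates, so that would need a rare transcript to explain the line's defining behaviour. Amplification or mapping bias could distort the shares, though it would be quite a coincidence for it to single out a rosetting-associated head structure found only in the rosetting line.

Trypsin cuts more than PfEMP1, so that result shows only that an exposed protein is needed. From what is known of this parasite, RIFINs and STEVORs can also contribute to rosetting, and var sequencing would not see them. They remain possible, but they explain the head structure less well, and your proposed antibody experiment is the direct way to test your candidate.

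Now, what else might our reagents do? A purified adhesin domain can stick to erythrocytes simply through charge or aggregation. An irrelevant variant prepared in the same way is a reasonable check on that, and binding won't be your only evidence. Antibodies have two arms and can agglutinate cells, and animal immunoglobulin can react with human erythrocytes. However, general reactivity should also appear with the irrelevant-variant antibodies, while specific cross-linking would tend to make clumps and so is unlikely to mimic rosettes dispersing. An antibody could also block a neighbouring domain by its bulk, but that would still implicate this variant, and the binding assay addresses the domain separately.

Could we be making the wrong piece? Some rosetting variants use serum proteins and additional domains, so a negative result would not clear the whole molecule. Still, NTS-DBLα is the best first choice for this head type.

None of that changes the plan. I am fairly confident that this variant is the adhesin, and “likely” is the right word for now. Send us the request for the domain and antibodies, and run the binding, staining and disruption assays with the controls you proposed.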